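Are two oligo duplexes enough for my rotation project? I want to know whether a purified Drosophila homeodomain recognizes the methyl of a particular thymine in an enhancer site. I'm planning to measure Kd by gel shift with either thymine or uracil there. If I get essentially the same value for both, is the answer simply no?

Swapping in uracil is the standard test, but similar affinities can belong to different complexes. For purified phage 933W repressor, uracil at one operator position barely moves Kd while markedly changing the footprint. Put that methyl on cytosine there, and binding tightens around fivefold or more. Whether your homeodomain behaves this way needs checking.

One way to look for a different complex is to footprint your duplexes with and without protein. Before answering no, titrate C:G and 5-methyl-C:G versions together, and report methyl sensitivity if the methylated one clearly wins.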